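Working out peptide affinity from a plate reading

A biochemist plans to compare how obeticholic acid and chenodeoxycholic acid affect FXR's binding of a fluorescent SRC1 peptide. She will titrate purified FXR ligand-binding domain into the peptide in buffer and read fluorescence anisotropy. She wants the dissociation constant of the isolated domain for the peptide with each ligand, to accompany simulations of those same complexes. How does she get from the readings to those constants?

Begin with what produces the signal. In a HeLa two-hybrid assay, FXR's response to a weaker bile acid can be invisible until RXR is cotransfected, so a negative there calls for a comparison with and without RXR. Here the protein is purified, and the quantity wanted is what that domain binds on its own. Whether RXR strengthens FXR's binding or helps bridge the coactivator, adding it would measure a different complex. The ordinary binding analysis applies.

1. Free peptide tumbles quickly and has a low anisotropy, r_free. Bound peptide tumbles more slowly and has a higher value, r_bound.

2. Check that total fluorescence stays constant on binding. The reading is then a weighted average, r = (1 − f) × r_free + f × r_bound, where f is the fraction of peptide bound.

3. Rearranging gives f = (r − r_free)/(r_bound − r_free).

4. Let R be total receptor, P total peptide and C their complex. For one binding site, Kd = (R − C)(P − C)/C.

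5. Substitute C = fP and solve the quadratic. This gives f = [(R + P + Kd) − √((R + P + Kd)² − 4RP)]/(2P). When P is far below Kd, it reduces to f = R/(Kd + R).

6. Hold peptide and solvent constant, keep each ligand saturating and in excess over receptor, and vary R from well below to well above Kd. Include peptide-only wells and a vehicle series, and read at equilibrium.

7. Fit r against R using steps 2 and 5. If a curve stays far from saturation, report a lower bound on its Kd.

8. Divide the vehicle Kd by the Kd with each ligand to obtain the gain in affinity.

She should run the titrations as designed, with FXR as the only receptor, and report the constants for the isolated domain.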